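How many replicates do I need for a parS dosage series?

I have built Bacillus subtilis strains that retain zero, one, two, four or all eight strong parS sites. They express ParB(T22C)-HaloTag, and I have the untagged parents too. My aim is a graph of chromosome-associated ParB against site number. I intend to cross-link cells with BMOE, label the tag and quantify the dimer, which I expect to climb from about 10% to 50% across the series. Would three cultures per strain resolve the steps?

Run ChIP-qPCR on the untagged parents instead, because extra replicates will not make that dimer a measure of loading.

Expect it to sit near background from zero sites to eight. ParB closes its gate to load, but hydrolysis presumably reopens it quickly, so much of the protein in partition complexes escapes the T22C cross-link. Your expected range assumes that it stays shut.

E78Q and E111Q will not rescue the design. They give strong dimers that fall only mildly when the strong sites are removed, since closed clamps also accumulate off DNA. They also lower occupancy at parS and broaden the enriched region.

Here is what I would do:

1. Grow all five strains alike, starting with three independent cultures each. Fix with formaldehyde, shear and set aside input.
2. Precipitate with anti-ParB serum, as tags can reduce enrichment.
3. Amplify each parS position, its flanks and a distant locus, using primers that work in every strain. Calculate recovery as 2^(Ct input − Ct IP), after adjusting the input Ct for dilution and checking primer efficiency.
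4. Subtract the zero-site strain's recovery at each locus.
5. For your graph of totals, do ChIP-seq, ideally with a spike-in. Draw windows around the entire enriched regions you observe, integrate the background-subtracted signal and add the regions together. Peak heights would confuse amount with spreading.
6. Label the axis as relative occupancy, and check the trend by imaging the fraction of fluorescent ParB in foci.

I know of no calibration for intermediate site numbers, so do not assume a straight line. Use the scatter among your first cultures to decide whether you need more.

Should conformation interest you later, cross-link only the zero-site and eight-site strains first, with E279C as a chemistry control. Unless those two separate, the middle strains are not worth a gel.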